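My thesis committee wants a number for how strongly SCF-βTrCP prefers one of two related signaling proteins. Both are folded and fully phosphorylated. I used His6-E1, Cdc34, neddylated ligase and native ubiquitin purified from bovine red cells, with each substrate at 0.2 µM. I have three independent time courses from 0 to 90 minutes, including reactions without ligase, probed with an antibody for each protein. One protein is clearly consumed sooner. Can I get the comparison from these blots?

Yes, you can analyze what you have. I would ask for new reactions if the ubiquitin had been tagged, since His6-ubiquitin can make one good substrate look slow while another behaves normally. Yours is the native protein from red cells and has no tag. The His6 on your E1 is not transferred to the substrate, so there is no reason to add a comparison of ubiquitin forms.

Here is how I would proceed.

1. Choose exposures in which the unmodified bands, including those at time zero, fall within the detector's linear range.
2. Measure the unmodified band in every lane and subtract local background. Call this value U. Leave the ladders out of the calculation, because your two antibodies may recognize modified products differently.
3. Express each point as the fraction converted, 1 − U(t)/U(0), using the zero sample from the same reaction and blot.
4. Treat the reactions without ligase in the same way, and subtract their conversion at each time.
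5. Fit a line to the early, approximately straight part of each curve. Multiplying its slope by 0.2 µM gives the initial rate of substrate conversion. If the faster protein is mostly gone by your first sample, its rate is only a lower bound, and you will need earlier samples for an exact figure.
6. Divide the faster rate by the slower rate within each independent experiment. Show all three ratios along with their geometric mean.

Give your committee that ratio as the difference in initial modification rate with Cdc34 at this substrate concentration. You have already dealt with folding and phosphorylation, so it is reasonable to call the slower protein the less efficient substrate in this assay. State the conditions beside the number, since another E2 could give a different answer, and reserve claims about regulation in cells for cellular experiments.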